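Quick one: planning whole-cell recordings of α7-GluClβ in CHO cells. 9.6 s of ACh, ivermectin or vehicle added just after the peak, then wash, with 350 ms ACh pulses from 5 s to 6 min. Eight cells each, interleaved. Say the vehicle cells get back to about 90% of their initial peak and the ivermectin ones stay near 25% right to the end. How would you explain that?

The first candidates are the treatments that both groups share. Prolonged acetylcholine can desensitise receptors and shift intracellular chloride, pipette dialysis can cause rundown, and solvent can perturb the membrane. To explain the result, these would have to remove about 75% of the response. Interleaved vehicle cells undergo the same steps and lose only about 10%, so these effects are far too small. The ivermectin cells retain only about 28% of the control response.

The wash deserves more attention, because exchanging the bath does not necessarily remove ivermectin. This very lipophilic drug partitions into membranes, from which it can reach the transmembrane domain, and it also adsorbs to tubing and chamber surfaces. Substantial contamination of the shared apparatus should impair the interleaved vehicle cells too, so their recovery argues against it. Retention in the treated cell's membrane for six minutes is entirely plausible, however. That would still be real inhibition, but it would prevent the recovery time from being read as the receptor's dissociation rate.

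The best explanation is that ivermectin inhibits the chimera and remains associated with the receptor or surrounding membrane throughout the wash, keeping most channels blocked or in a nonconducting, possibly desensitised, state. Binding during opening followed by trapping between transmembrane helices on closure would fit, with the brief pulses releasing little drug. These recordings alone establish neither trapping nor irreversibility. Applying ivermectin without acetylcholine, and separately testing whether long agonist applications during washout accelerate recovery, would help distinguish state-dependent trapping from a membrane reservoir.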